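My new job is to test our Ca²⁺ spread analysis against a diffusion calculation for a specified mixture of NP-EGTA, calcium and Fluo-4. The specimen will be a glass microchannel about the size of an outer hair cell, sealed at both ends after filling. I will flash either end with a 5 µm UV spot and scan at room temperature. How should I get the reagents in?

The obvious way is to pipette in known concentrations. That does put a calcium binder in the path of the calcium I am timing, and experimental aids can distort their subject. Anaesthetising zebrafish embryos during mild heating, for example, can silence the heat shock reporter one hoped to see. In hair cells, pipette loading slows spread and can skew its direction, probably through continual delivery of fresh cage.

But that requires native contents to disturb, or a reservoir that stays connected. Glass has no native buffers, and a sealed channel receives no fresh cage. The buffering by the mixture is already part of the calculation.

So I will make up the specified solution with the salt forms, fill the channel by pipette, seal it, and compare the measured half-rise times with the calculated ones.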